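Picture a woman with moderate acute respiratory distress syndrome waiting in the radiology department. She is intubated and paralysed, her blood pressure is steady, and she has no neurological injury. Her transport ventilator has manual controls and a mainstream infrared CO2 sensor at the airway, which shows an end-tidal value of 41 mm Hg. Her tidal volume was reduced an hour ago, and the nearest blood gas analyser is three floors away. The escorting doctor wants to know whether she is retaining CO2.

That 41 should not reassure you. In lungs like hers, end-tidal PCO2 runs roughly 10 mm Hg below arterial, and the gap grows as CO2 rises, so adding a constant can miss the patients who worry you most.

You might blame dead space and conclude that every breath must be equally diluted. But hold the lungs full for ten seconds, let them empty for four, and essentially the whole average gap disappears. Probably the alveolar gas mixes and drifts towards venous PCO2, collapsed units open, and slow units get time to deliver their CO2. Those events happen in the lung, so even a fast airway sensor needs the hold. Lengthening expiration alone seems to get you only partway.

Here is what you do. First, confirm that she is stable, makes no efforts and can tolerate a pause, and note the ordinary reading. Second, set 10 breaths per minute with an inspiratory-to-expiratory ratio of 1:2, leaving the oxygen alone. Third, go straight to a 10-second end-inspiratory hold. Fourth, release it and read PCO2 at the end of the very first exhalation. Look for a plateau and an undisturbed flow trace, since an effort can lower the number. Fifth, restore her settings. Don't average quick repeats, because each hold may influence the next.

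That reading is your estimate, with no dead-space correction. On average it sits 1–2 mm Hg above arterial, and individuals fall within about 6 or 7 either side of that offset. Above 48, suspect hypercapnia. A lower value cannot clear her, as the cutoff misses around a quarter of cases.

The evidence is thin, so check your own equipment when you can. Draw arterial blood just before the hold, and calculate the mean difference ±1.96 standard deviations for ordinary and held breaths, allowing for repeats within patients. In severe ARDS, hypocapnia, unstable circulation or brain injury, or whenever control must be tight, send the blood gas.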